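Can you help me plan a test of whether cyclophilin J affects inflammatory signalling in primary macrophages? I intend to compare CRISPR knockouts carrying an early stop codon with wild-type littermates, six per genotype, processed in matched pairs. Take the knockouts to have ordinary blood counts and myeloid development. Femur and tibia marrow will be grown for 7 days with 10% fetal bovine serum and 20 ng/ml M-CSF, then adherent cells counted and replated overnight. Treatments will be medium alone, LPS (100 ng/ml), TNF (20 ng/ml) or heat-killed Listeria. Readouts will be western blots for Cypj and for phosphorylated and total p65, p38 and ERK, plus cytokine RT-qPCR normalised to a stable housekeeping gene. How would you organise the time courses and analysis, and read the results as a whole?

Let's begin with what this culture method was built on: normal mouse marrow. It relies on ordinary progenitor numbers and M-CSF responsiveness, so that adherent cells at day seven are comparable macrophages. Could our knockout yield a different population? It would take a substantial maturation defect to mimic a signalling phenotype, and normal myeloid development makes that unlikely. Counting and replating corrects yield differences, and F4/80 and CD11b staining gives us a quick confirmation.

We also need a true null. An early stop can permit downstream reinitiation, but usually removes function, and a small single-domain cyclophilin has little room for a working truncation. Our Cypj blot covers this, ideally with an antibody recognising a region beyond the stop.

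So we can proceed as designed. For westerns, we take 0, 5, 15, 30, 60 and 120 minutes, expecting TNF to peak around 5–15 minutes, LPS around 15–30, and killed Listeria often later. For RNA, we take 0, 1, 2, 4 and 8 hours and measure Tnf, Il6, Il1b and Cxcl1. We fix the bacteria-to-cell ratio, add stimuli in a small volume without changing medium, and include time-matched medium controls.

Each pair shares a blot and a qPCR plate. We analyse log phospho-to-total ratios and ΔCt values for genotype, time and their interaction, accounting for pair and repeated sampling of each mouse. We examine baselines separately so they don't distort fold induction.

If knockouts show stronger or longer phosphorylation and more cytokine RNA, we conclude that Cypj restrains signalling, while the reverse means it supports signalling. A change across all stimuli and pathways suggests a shared step, such as TAK1–TAB. Changes with LPS and Listeria alone suggest TLR-proximal signalling, and RNA changes alone suggest downstream regulation or an unmeasured pathway. Matching curves argue against a substantial role at these fairly strong doses.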